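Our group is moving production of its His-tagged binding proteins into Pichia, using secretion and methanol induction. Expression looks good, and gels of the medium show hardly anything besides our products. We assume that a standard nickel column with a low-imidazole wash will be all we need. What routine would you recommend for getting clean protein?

Wash the protein on the Ni-NTA with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), then with 30 of detergent-free buffer. This targets a yellow Pichia pigment that can accompany apparently pure protein. Gels miss it, and imidazole, high salt and Triton X-100 all leave it attached.

Use 20 mM Tris, 150 mM NaCl, pH 8.0 for washing and elution. Before the detergent, load PBS-dialyzed medium and rinse with 20 column volumes containing 20 mM imidazole. Once the detergent is cleared, elute at 300 mM imidazole.

Nanobodies should be recovered well, but other families are untested, so pilot each protein with and without LDAO. Compare activity, check the wash for protein by gel, and scan equally concentrated eluates against elution buffer. You want no signal at 350–500 nm, although a natural chromophore will confuse this check. Proteins that pass untreated need no LDAO.

If a protein cannot tolerate the detergent, try hydrophobic interaction chromatography, or cation exchange if it is stable below its isoelectric point.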